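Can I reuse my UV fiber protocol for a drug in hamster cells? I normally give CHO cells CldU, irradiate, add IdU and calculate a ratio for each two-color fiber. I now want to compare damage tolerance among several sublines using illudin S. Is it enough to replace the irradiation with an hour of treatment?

You also need a pause. UV lesions form instantly, whereas illudin S requires activation and its impact builds after washout, so immediate labeling can make defective sublines look healthy.

Keep CldU before treatment, wash out the drug, and allow roughly three hours in plain medium before IdU. Make both pulses 30 minutes. Sacrifice the joined tracks and per-fiber ratios, and report each sample's median IdU length over its median CldU length.

Hamster cells may differ in timing, so try zero, one and three hours, choosing the shortest that clearly distinguishes a deficient control from wild type.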